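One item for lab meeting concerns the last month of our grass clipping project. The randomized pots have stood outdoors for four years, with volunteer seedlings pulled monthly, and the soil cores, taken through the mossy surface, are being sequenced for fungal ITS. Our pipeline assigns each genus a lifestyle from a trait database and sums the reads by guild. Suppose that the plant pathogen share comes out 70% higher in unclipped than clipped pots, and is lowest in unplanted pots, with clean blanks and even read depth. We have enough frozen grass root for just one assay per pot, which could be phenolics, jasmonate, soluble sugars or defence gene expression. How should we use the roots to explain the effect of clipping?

Choosing a root assay presumes that the sequencing result reflects something happening in roots. The measurement is actually the fraction of fungal reads, from everything in a core, that belong to genera labelled as pathogens.

Contamination and unequal sequencing are poor explanations, given clean blanks and even depth. Randomization deals with pot position, and monthly weeding makes volunteer hosts unlikely to matter much. The low share in unplanted pots seems to implicate grass roots, but those pots also lack shade and leaf litter.

That matters because the corer passes through moss, which is living plant tissue with its own fungi. Clipping lets more light reach the surface, and weeding out seedlings leaves moss in place. Four years could therefore have produced the least moss under unclipped grass, more under clipped grass and the most in unplanted pots. Moss-associated fungi would then dilute the pathogen reads in exactly the observed order, with no change in pathogen abundance. For example, a fixed pathogen amount falls from 17% to 10% of the total if other fungal DNA roughly doubles. This moss gradient is a plausible risk, not an observation.

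The same surface also collects dead leaves, probably most in unclipped pots. From general mycological knowledge, genera such as Alternaria are often classed as pathogens while living readily on litter. Either route could produce the result without involving root defence. Meanwhile, clipping could well alter any of the four proposed root measurements, so a difference would look explanatory even if unrelated.

The roots should stay frozen for now. While the pots still exist, score their moss and litter cover, and check in the existing reads which genera drive the contrast and whether it persists relative to ordinary soil fungi once likely moss and leaf associates are set aside. If credible root pathogens remain enriched, use the single assay for quantitative PCR of those fungi per unit of root, since infection has yet to be shown. It is quite uncertain which source will win, but fairly clear that none of the four listed assays could presently explain the effect.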